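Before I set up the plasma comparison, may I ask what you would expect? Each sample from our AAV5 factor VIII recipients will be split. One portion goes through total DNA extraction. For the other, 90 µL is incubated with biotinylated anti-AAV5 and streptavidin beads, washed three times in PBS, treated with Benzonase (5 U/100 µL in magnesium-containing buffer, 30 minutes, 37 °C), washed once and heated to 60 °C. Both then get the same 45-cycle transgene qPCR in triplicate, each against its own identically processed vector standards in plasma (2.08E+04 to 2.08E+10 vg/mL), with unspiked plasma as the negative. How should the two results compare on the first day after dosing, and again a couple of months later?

Total extraction counts the transgene target in any form, whereas capture counts only nuclease-protected DNA in capsids that the antibody can reach. Free DNA could stick to the beads, but it would then have to survive three washes, Benzonase with its required magnesium, and another wash. Even 0.1% carryover would matter only if free DNA outnumbered packaged genomes by hundreds to one, so it is unlikely to distort the comparison.

Your recipients will also develop strong anti-AAV5 responses within a few weeks. Their antibodies can coat capsids and compete with capture, which standards in seronegative plasma will not correct for. This should matter little on day one, but later it could hide any remaining capsids. Coated particles should also be cleared quickly, so they are unlikely to account for most of the DNA at two months. Masking therefore limits what a negative proves without changing the expected pattern. Spiking vector into late patient plasma will show its extent.

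Early samples may also exceed your range. A dose of around 10^13 vg/kg or more starts at roughly 10^11 to 10^12 vg/mL of plasma, and may still be above your top standard the next day. Run dilutions in negative plasma so that bead saturation does not create a false gap.

On the first day, I would expect both results to be high and broadly similar, probably within a few-fold, because most circulating genomes are still packaged. After a couple of months, both should have fallen by orders of magnitude, with total DNA probably still detectable and the capture result much lower, often below detection. The residual DNA will most likely be unpackaged material released from cells that took up vector. Report a late negative as no detectable capturable capsids, since antibody-bound ones can be missed.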